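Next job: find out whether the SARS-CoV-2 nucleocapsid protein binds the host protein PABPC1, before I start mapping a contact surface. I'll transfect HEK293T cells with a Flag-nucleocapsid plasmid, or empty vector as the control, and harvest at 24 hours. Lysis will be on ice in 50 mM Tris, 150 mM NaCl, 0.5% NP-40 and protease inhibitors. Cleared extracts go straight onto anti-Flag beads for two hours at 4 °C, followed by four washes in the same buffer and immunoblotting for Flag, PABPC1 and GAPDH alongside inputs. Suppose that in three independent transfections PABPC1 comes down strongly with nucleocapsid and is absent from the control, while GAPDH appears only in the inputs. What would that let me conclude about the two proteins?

Let's begin with what the PABPC1 band measures. It tells us that PABPC1 stayed on the beads through four washes when nucleocapsid was present. Anything that links the two will produce that band.

So what else is in our tube? Nucleocapsid binds RNA avidly and fairly indiscriminately, while PABPC1 is abundant and sits tightly on the poly(A) tails of mRNAs. We lyse gently, at physiological salt, with no nuclease, so those messenger RNA complexes largely survive. Nucleocapsid on the body of a transcript will bring down PABPC1 on its tail without the proteins ever touching. This could supply the whole signal, and with these two proteins it is a likely explanation.

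Now let's imagine there is no protein contact at all. We would still see strong recovery in all three transfections. The empty-vector lane would be clean because nothing captures the RNA. GAPDH would stay in the input because it is not comparably bound to mRNA. Those controls dispose of sticky beads and poor washing, but the predicted blot is exactly the one we have.

To separate the explanations, we split one lysate and treat half with nuclease. RNase A alone is a poor choice because it cuts after pyrimidines and spares poly(A). We can use RNase I, or Benzonase with 1–2 mM magnesium, then confirm RNA digestion and comparable Flag recovery, since removing RNA can alter nucleocapsid solubility.

For now, we can conclude only that nucleocapsid and PABPC1 associate in extracts, quite probably through shared RNA, and we should hold off mapping. Otherwise, deletions that lose PABPC1 could simply map nucleocapsid's RNA-binding regions. I would expect digestion to remove most or all of the band. If it survives, we test purified, RNA-free proteins for direct binding before looking for a contact surface.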